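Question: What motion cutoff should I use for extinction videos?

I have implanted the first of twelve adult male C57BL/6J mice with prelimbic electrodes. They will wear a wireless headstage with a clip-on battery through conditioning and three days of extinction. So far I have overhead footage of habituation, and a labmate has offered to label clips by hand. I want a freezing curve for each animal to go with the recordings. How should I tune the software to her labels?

Best answer: First find out whether these mice can be scored at all. Even adult males may prop a wireless headstage on the floor or wall, nose down or head tilted. That posture could be freezing or rest, and your labmate faces the same ambiguity as the software. Counting it could hide extinction, while dropping it loses real freezing.

Before implanting the others, weigh the full assembly, including cement and battery. Film habituated, unconditioned mice with and without it for a whole session, adding a side camera because overhead footage can hide propping. Compare locomotion, immobility, and propping time. Evidence is too thin to name a safe weight, so this pilot is your test.

If the device causes propping or adds immobility beyond daily variation, lighten it or use a counterbalanced tether with a commutator, then repeat. Tune your cutoff only once posture is normal.

If ambiguous bouts stay common, get your curves from a device-free cohort on the same protocol. Align the recordings to tones, accepting the loss of alignment to individual freezing bouts.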